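A pharmacologist would naturally assume that an inhibitor's inactive isomer gives a safe measure of background toxicity. Apparently it needn't. In certain leukaemia lines, the control PIR3.5 is deadlier than the inhibitor IPA-3, and no one knows why. Judged against it, the inhibitor would seem to protect cells.

My other reading was on rock weathering, where unweathered material seems the natural zero for chemical extractions. But fresh crushed rock can give the higher yield, probably from newly broken surfaces, so subtracting it erases evidence of new minerals.

The mechanisms are unrelated, but both references generate the signal they're supposed to lack.

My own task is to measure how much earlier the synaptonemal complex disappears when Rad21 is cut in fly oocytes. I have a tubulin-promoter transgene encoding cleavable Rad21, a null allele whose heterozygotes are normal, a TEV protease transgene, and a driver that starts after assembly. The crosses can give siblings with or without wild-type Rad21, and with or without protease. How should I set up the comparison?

For each candidate control, I should ask whether it could produce the phenotype itself. Induced siblings with a wild-type allele are tempting because, like the isomer, they so closely resemble the test. But they would incorporate cleavable subunits and then lose them, which never happens in a plain null/+ fly. Early disassembly there would be my fresh-rock yield, deducted from the real effect.

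A spare wild-type allele can leave about half the phenotype in place, possibly because one broken cohesin undoes an attachment that needs several. Since labs don't all agree, I'll score induced heterozygotes as a partial-loss group and see for myself. My main group will have only cleavable Rad21, and each induced group gets protease-free siblings of the same Rad21 genotype as its negative control. I'll check toxicity with protease in wild-type flies, score about 30 ovarioles per genotype, and use Mann-Whitney tests against the uncut siblings, since shifts may be under one stage.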